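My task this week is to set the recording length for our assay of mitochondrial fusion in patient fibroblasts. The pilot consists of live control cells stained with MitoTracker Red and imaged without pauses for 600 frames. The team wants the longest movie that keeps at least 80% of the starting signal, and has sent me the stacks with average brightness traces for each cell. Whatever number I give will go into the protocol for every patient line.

The 80% has to refer to signal within mitochondria. Under sustained light this dye can escape into the endoplasmic reticulum and remain fluorescent, propping up the cell average. A limit based on those traces could have us scoring reticulum as fused mitochondrial network.

I will return to the stacks and segment a lightly smoothed copy, recalculating Otsu's threshold for each frame. After checking that masks throughout retain dim mitochondria and reject reticulum, I will measure the masked mean on the original, unscaled pixels, subtract cell-free background and normalize to frame one. Its crossing of 0.8 gives my provisional limit, which I will show beside the whole-cell trace.

Two things could shorten that limit. One is a rising ratio of surrounding cytoplasm to mitochondrial intensity, both background-subtracted. The other is swelling, which I will flag when tubule full width at half maximum reaches 125% of baseline.

This segmentation is only a practical recipe, so I will test whether small threshold changes move the answer. Timings also depend on the cells, so patient lines need checking too.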